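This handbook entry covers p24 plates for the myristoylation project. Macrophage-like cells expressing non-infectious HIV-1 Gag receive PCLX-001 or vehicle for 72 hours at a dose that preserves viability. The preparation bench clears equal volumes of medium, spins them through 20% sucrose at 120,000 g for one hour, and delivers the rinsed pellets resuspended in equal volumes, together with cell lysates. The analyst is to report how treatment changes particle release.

Supernatant p24 can mislead when whole medium is assayed, because inhibiting myristoylation can raise soluble Gag while particle release falls. These samples have already passed through a sucrose cushion, which leaves soluble antigen behind. Run the ELISA as usual and read it as particle-associated Gag.

1. Add the kit's lysis buffer to each sample, because the antibodies need access to Gag inside the particle membrane.
2. Load standards, blanks and duplicate sample dilutions, so that each concentration comes from the working range of the curve.
3. Correct for dilution. The starting and resuspension volumes match, so no further volume adjustment is needed between conditions.
4. Divide each treated value by its matched vehicle value. A ratio below one means that less Gag was released in particles.
5. Compare cellular Gag in the lysates, since reduced expression could also lower output.
6. Report readings below the quantification limit as upper bounds, because the assay cannot establish zero release.

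Label the graph "pelleted p24". No additional separation is required.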